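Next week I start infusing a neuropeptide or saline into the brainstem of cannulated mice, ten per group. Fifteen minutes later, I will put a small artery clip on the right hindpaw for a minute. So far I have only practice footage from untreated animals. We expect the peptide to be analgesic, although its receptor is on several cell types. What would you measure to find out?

Your first instinct will probably be to look for fewer licking bouts during that minute. But heightened pain can give that result too, because vigorous paw shaking can take the place of licking. Above all, time the shaking and score past clip removal.

Film a post-infusion baseline, the pinch and five further minutes, after piloting that controls settle by then. Mark when each shaking and licking episode starts and stops, and report seconds and bouts per period. Prespecify shaking time under the clip, licking under the clip and licking afterward as your main outcomes.

If peptide mice shake more and are still licking when saline mice have finished, the peptide heightened the response. Call it analgesic only if responding declines with no substitute pain behavior and normal movement.

Check the baseline for behavior caused by infusion, record jumps and escapes, run an open field, and confirm the direction with mustard oil. The trade-off rests on little evidence, so examine bout timelines and plot the two behaviors against each other for every mouse.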